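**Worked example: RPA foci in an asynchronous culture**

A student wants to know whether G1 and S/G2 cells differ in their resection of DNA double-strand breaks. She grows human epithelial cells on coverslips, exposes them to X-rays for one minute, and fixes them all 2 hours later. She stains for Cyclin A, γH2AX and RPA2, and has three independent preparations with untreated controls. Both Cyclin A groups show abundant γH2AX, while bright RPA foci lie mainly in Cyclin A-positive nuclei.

A single fixation can mislead when damage continues throughout the incubation. With I-PpoI expressed from mRNA, for example, resection of ribosomal DNA is mostly restricted to S/G2 for 2 hours but appears in G1 from about 4 hours. The proposed, unproven reason is that the enzyme recuts repaired sites and makes the breaks persistent. A 6-hour sample can then conceal the dependence on stage, and early samples within a time course are needed.

Here the exposure ended after one minute. No introduced enzyme is recutting the DNA, so the wait did not prolong the treatment. The student can analyze her coverslips in the ordinary way.

1. Image treated and untreated cells with identical settings, choosing fields without viewing the RPA channel.
2. Classify each nucleus as Cyclin A-positive (S/G2) or Cyclin A-negative (mostly G1).
3. Identify damaged cells by γH2AX, and verify that damage is comparable between the classes, allowing for the greater DNA content of S/G2 cells.
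4. Set the RPA threshold from untreated cells of the same class, because normal replication also produces RPA signal.
5. Within each class, divide the number of damaged cells above that threshold by the total number of damaged cells.
6. Compare the two fractions, treating each independent preparation as one replicate.
7. If the stain has not been validated in this line, check that the induced foci diminish with CtIP depletion or MRE11 inhibition and are accompanied by RPA2 Ser4/Ser8 phosphorylation.

If the counts and controls bear out the images, the straightforward reading is correct: 2 hours after irradiation, resection detectable as RPA foci occurs mainly in S/G2. She should state the dose and fixation time, and remember that very short resected tracts may not form visible foci. She needs no additional fixation times to support this conclusion.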